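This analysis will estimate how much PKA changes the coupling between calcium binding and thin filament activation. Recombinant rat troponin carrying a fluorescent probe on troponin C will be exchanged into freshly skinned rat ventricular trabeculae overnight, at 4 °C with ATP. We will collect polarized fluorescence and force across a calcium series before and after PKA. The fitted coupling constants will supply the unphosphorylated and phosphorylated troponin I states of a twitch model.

Most analyses would assign the pre-PKA data to the unphosphorylated state. However, roughly half the original troponin I phosphorylation, about 0.9 mol Pi/mol, is present after such an exchange, so that constant would describe a mixture.

We will check troponin I on Phos-tag blots following exchange and following a mock recording. Unless both read low, exchanged trabeculae will receive lambda phosphatase (3,000 units/mL in manganese rigor buffer, one hour, room temperature) and be washed immediately before recording. After confirming dephosphorylation by blot, we will fit the unphosphorylated state to these treated baselines.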